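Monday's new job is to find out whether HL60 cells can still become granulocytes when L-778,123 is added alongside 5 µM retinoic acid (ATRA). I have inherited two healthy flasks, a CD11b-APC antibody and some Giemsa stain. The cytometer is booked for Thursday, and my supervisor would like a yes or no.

Surface staining only detects protein that has reached the membrane, and delivery depends on prenylation, which this drug inhibits. It also prevents nuclear lobulation, so my antibody and slides could both suggest a block in differentiating cells. I will decide from Day 3 RT-qPCR for ITGAM, ITGB2 and JAML. The answer is yes if they track ATRA alone and clearly exceed untreated and inhibitor-only levels. For confirmation, I will wash both agents out of duplicate ATRA cultures after 24 hours. Surface markers and respiratory burst should then develop, although I expect unlobed nuclei.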